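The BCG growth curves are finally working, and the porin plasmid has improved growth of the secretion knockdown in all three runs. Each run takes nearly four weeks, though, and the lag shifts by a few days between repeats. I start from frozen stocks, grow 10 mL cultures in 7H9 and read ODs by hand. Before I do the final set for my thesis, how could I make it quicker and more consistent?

The biggest gain will come from starting each curve with an actively growing preculture. Variable recovery from the freezer is the likeliest reason your lag moves, and it adds days to every run.

Thaw each strain into 5 to 10 mL of your usual 7H9, passage once and use it at OD 0.4 to 0.8, keeping the knockdown unrepressed. Let clumps settle for ten minutes, then inoculate warm medium from the upper suspension at OD 0.05. Use one batch of medium and supplement, with 0.05% Tween 80 or your current detergent, and identical vessels and shaking. If you use ATc, add it on a fixed schedule and protect it from light.

If your target is ESX-5 and the porin strain lags behind empty vector even unrepressed, suspect 7H9's copper and zinc. Either can delay such a strain in M. tuberculosis, and possibly BCG. Pilot homemade 7H9 with both omitted, keeping the iron, before switching all strains, as overall growth may be slower.

To save the most time, run three biological replicates from separate starters in parallel, or staggered by a few days. Read daily through exponential growth and stop at a preset endpoint, probably 10 to 14 days, provided that covers any remaining lag and enough doublings for depletion to show. Screw-cap tubes that fit an OD reader save sampling. A plate reader helps with many conditions, but clumping and evaporation make it a poor switch this late.

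Report doubling times from the log-linear region, with lag separately, and compare strains within each run. Your existing three runs still count, as a rescue that survives variable starts is reassuring.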